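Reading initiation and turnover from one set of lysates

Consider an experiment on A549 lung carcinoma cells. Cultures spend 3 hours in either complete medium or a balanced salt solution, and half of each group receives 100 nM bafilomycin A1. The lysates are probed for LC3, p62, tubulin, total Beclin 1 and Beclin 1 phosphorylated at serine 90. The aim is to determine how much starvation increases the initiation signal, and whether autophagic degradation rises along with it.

An inhibitor of the last stage of a pathway need not leave the first stage undisturbed. At this dose and duration, bafilomycin can raise phospho-S90 visibly in well-fed cells, probably because vacuolar ATPase inhibition generates reactive oxygen species. Taking treated fed cells as the baseline can thus understate the effect of starvation. Their band may also be wrongly blamed on exhausted medium or a poor antibody.

First, and most importantly, measure starvation signaling in the lanes without inhibitor. Let P be phospho-S90 divided by total Beclin 1. The starvation effect is P(starved)/P(fed).

Second, obtain the drug effect as P(fed with bafilomycin)/P(fed). Expect the drug, starvation and their combination all to elevate P, but do not presume that the increases are equal or that they sum.

Third, examine the cause in additional fed cultures given 5 mM N-acetylcysteine for 1 hour before bafilomycin or vehicle. If the scavenger prevents the drug-induced band, an oxidative origin is supported. This remains a side control because antioxidants may also change autophagy.

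Fourth, estimate flux within each medium as LC3-II/tubulin with inhibitor minus LC3-II/tubulin without it. Starved, treated cells should contain the most LC3-II. Because mimicking S90 phosphorylation increases basal autophagy, the drug might exaggerate flux in fed cells. That bias has not been shown, but the estimate should be compared with p62 loss in untreated cultures.

Finally, if the drug effect approaches the starvation effect, test briefer treatments and adopt one that still builds up LC3-II while barely raising P. Verify any questionable band with the nonphosphorylatable S90A mutant.

The evidence for the drug response is qualitative and narrow, so its magnitude must be measured in the cells at hand. The oxidative mechanism is provisional, and other lysosomal inhibitors or phosphorylation sites require their own checks.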